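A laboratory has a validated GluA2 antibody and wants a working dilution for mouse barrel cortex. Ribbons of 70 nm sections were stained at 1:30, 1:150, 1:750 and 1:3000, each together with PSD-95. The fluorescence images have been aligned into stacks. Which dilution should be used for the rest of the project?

Most people would first look for the dilution with the highest share of puncta at synapses, expecting stray binding to spoil strong stains and background to swamp weak ones.

Consider how the counts arise. A volume V holds S synaptic and E nonsynaptic sites, detected with probabilities a and b. With B background puncta:

Fraction F = aS/(aS + bE + B)

Density D = aS/V

If B were substantial, dilution would drive F toward zero. But if B is small and a and b fall together, F ≈ S/(S + E). Detection efficiency cancels out of F while remaining in D.

Validated antibodies behave roughly this way under normalized, size-filtered detection. Over a hundredfold dilution, expect little change in F while D falls about two- to eightfold. Density must therefore guide the choice:

1. Take at least three consecutive co-labeled sections.
2. Convert each channel to p = Φ((intensity − mean)/SD), using its own image statistics. Φ is the standard normal cumulative distribution.
3. Multiply probabilities over 0.2 × 0.2 µm and require signal in two consecutive sections.
4. Combine GluA2 and PSD-95 probabilities within 0.2 µm. An adjacent presynaptic reference would need 0.6 µm.
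5. Threshold at 0.9 initially, inspect a small region, then hold the cutoff constant.
6. Divide detected synapses by volume for D, and by GluA2 puncta for F. Densities far above 1 per µm³ suggest nonspecific binding, and fractions above one indicate split puncta.
7. Choose a dilution that preserves D, accepting losses only for a substantial gain in F. Use F mainly to compare different GluA2 antibodies.

Evidence for the flat fraction is thin, and the idea that processing causes it by keeping dim puncta and rejecting specks is untested. Plot both quantities for your series, especially with poor antibodies, fixed intensity thresholds or further dilution.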